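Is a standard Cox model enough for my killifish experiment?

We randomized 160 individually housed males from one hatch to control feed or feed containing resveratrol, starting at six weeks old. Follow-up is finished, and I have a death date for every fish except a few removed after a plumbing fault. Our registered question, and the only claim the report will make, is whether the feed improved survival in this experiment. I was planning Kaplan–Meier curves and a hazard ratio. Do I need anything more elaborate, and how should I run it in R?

Your plan is fine.

Experiments like yours run into trouble when someone divides the benefit into lower baseline mortality and a slower rise with age, then announces what kind of intervention they have found. Those two Gompertz parameters compensate for each other, and the division can change sharply in a new cohort even when the hazard ratio holds steady. Such a label needs independent replication, however significant it looks.

You are asking only whether survival improved. A Cox model estimates that overall contrast without making the division, so go ahead as follows.

1. Make one row per randomized fish. Let `t` be days from the start of the assigned feed, and code `feed` as 0 for control and 1 for resveratrol.

2. Set `event` to 1 for deaths. Give the plumbing removals a 0 at their removal dates, assuming the fault was unrelated to their health.

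3. Load the survival package and draw the curves with `km <- survfit(Surv(t, event) ~ feed, data = d)` followed by `plot(km)`. Printing `km` gives each arm's median and its interval.

4. Run `fit <- coxph(Surv(t, event) ~ feed, data = d)` and `summary(fit)`. Since the fish were assigned and housed individually, you need no term for shared tanks.

5. Check proportional hazards with `cox.zph(fit)` and its plot. If the effect clearly varies with time, describe the hazard ratio as an average over follow-up and direct readers to the curves.

6. Report the numbers assigned, dead and censored, along with the medians, curves and hazard ratio with its 95% interval.

If that interval lies entirely below one, you can say that the feed reduced mortality in this experiment. If it spans one, give the range of benefit and harm that remains compatible with your data. Either way, you will have addressed the registered question.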